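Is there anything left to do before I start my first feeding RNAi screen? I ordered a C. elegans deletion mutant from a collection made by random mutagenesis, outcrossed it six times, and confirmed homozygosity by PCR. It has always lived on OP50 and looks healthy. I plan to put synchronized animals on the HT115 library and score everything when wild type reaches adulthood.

What stands out is that you have only seen this strain eat OP50. A background mutation can be almost undetectable there and crippling on HT115, even with no knockdown. RB2355 carries one in *chca-1*, a copper importer gene, and worms lacking that gene need roughly twice the normal time to develop on HT115. Your schedule would leave you with no adults to score.

Six outcrosses are no guarantee. Retention after n selected meioses is (1 − r)^n, where r is the recombination fraction. That gives about 2% for an unlinked mutation but 74% for one 5 cM away.

First, grow the original stock and wild type on both OP50 and empty-vector HT115. Begin with bleached eggs, as a lawn containing just 1% OP50 can give false reassurance. Measure time to mid-L4 in three replicates of over 50 animals, and allow at least five days.

Second, test an independent allele, ideally a CRISPR deletion made in your own wild type. If a comparable null grows normally while the stock lags, suspect the background and consider using the new strain.

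Third, if you stay with the original allele, derive several outcrossed homozygous lines. Check each on pure HT115, with siblings kept on OP50, and choose ones that match the independent allele. Healthy homozygotes, or slow lines lacking your deletion, indicate a separate cause. Uniformly slow lines may still reflect linkage.

Fourth, try 10 µM copper chloride on any stubborn delay, purely as a diagnostic. Improvement suggests copper deficiency. Identify the gene through mapping, sequencing and transgenic rescue, then genotype both loci to find recombinants.

Finally, pick your scoring time, compare each treatment with its own genotype on empty vector, and verify hits with the second allele.

One affected stock cannot tell us how often this happens. If both your alleles lag and the intended gene rescues them, treat that as their true baseline.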